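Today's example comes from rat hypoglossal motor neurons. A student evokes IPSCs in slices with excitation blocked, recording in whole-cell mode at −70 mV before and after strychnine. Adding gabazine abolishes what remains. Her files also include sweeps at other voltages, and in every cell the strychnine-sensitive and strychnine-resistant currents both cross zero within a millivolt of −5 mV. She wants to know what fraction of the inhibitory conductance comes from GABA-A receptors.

Before we divide one current by another, recall when that misleads us. Current is conductance times driving force. GABA-A and glycine IPSCs in one dialysed cell can reverse 10–15 mV apart, and as much as 30 mV or so below calculated ECl. An ordinary holding potential may then sit beside one reversal and hide that component. In that case, we need slope conductances from each component's current-voltage curve. Labs disagree about whether this separation occurs, which is why you check your own cells.

Now look at her files. Both currents reverse at −5 mV in every cell. At −70 mV, each has a driving force of about −65 mV, so the driving forces cancel, and a millivolt either way hardly matters. She can use the ordinary current ratio.

First, she confirms that series resistance stayed low and stable through the drug applications, since a change would alter the amplitude by itself.

Second, she subtracts the prestimulus baseline and averages the −70 mV sweeps for each condition.

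Third, she takes the response in strychnine as the GABA-A current. Its disappearance in gabazine supports that assignment. Subtracting it from the control response gives the glycine current.

Fourth, she averages both components over the same window, perhaps 4–20 ms after stimulus onset.

Fifth, she calculates I_GABA/(I_GABA + I_gly) for each cell. Here, that is also the conductance fraction. If she wants absolute conductances, she divides each current by the shared driving force.

Finally, she summarizes across cells and states her stimulus and window, because prolonged stimulation or a later window can favour the more sustained GABA response. The recordings she already has will answer her question.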